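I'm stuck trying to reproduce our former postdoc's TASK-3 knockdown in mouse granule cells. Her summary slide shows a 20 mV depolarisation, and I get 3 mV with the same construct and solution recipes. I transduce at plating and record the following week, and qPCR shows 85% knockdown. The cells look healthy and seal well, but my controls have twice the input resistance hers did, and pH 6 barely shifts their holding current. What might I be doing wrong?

My best bet is that you're recording too early, when your cells have very little TASK-3 current to lose. High input resistance and little response to acid in the controls both point that way, and 85% knockdown of a barely expressed channel won't move the resting potential much.

Check culture age first. Assuming these are cerebellar granule cells, they can still be changing electrically at 8 to 10 days in vitro and settle at about two weeks, so a working hairpin can look inactive even against same-day controls. She may have recorded later or used older pups. Her notebook or raw file dates should tell you. Next, compare growth media. TASK-3 expression depends on depolarisation and calcium entry, so cells grown in 25 mM KCl can differ greatly from those in 5 mM. Check whether she added KCl, including at feeds, and which serum or supplement she used.

The quickest test needs only untransduced cells and your control virus. Hold at −20 mV, where the standing outward current is large, and switch from pH 7.4 to 6 and back. Near rest there is so little driving force that you could miss a real current. Buffer the acid solution with MES and confirm that it reaches the cell. If only untransduced cells respond, the control virus is the problem, so lower the dose or change the control hairpin. If the current is there at break-in but fades, try perforated patch.

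For the next prep, I'd use P6 to P8 pups, grow sister coverslips in 25 mM KCl and in your current medium if it differs, and plan feeds so they last 18 days. Timing may differ in your cultures, so record control and knockdown cells at about 10, 14 and 18 days. Compare Kcnk9 expression across the controls too, since percentage knockdown hides a low baseline. Run the full comparison, probably at days 14 to 18, once controls show stable resting properties, strong repetitive firing and a clear, reversible acid-sensitive current. Acid should depolarise them by roughly as much as you can hope to get from knockdown.

If the current never appears, ask her for the raw traces and cell numbers, as the slide may show her best preparation.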